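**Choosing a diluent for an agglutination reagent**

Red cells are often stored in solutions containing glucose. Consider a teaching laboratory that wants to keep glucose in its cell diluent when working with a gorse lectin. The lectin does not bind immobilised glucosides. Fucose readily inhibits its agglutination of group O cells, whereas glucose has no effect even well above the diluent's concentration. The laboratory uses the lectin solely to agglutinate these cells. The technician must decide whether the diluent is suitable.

Negative results of this kind need care when the aim is to show that a free sugar binds nowhere on a protein. A separate pocket enclosing the anomeric hydroxyl excludes tethered sugar and can fill without displacing a reporter. Ruling it out requires a direct measurement in solution, such as calorimetry.

Here the lectin's only job is agglutination. The relevant sites are those that hold the cells, and the inhibition test examined exactly those sites. The ordinary reading is correct: glucose does not interfere, and no calorimetry is needed.

Introduce the diluent with the routine check. Prepare twofold dilutions of lectin in diluent with and without glucose, and add equal amounts of cell suspension. Include wells without lectin and wells inhibited with fucose. Incubate both series together, then read each titre as the reciprocal of the greatest dilution that still agglutinates. Accept the diluent if the controls behave and the titres agree within one dilution step. Record that glucose does not inhibit agglutination at the working concentration.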